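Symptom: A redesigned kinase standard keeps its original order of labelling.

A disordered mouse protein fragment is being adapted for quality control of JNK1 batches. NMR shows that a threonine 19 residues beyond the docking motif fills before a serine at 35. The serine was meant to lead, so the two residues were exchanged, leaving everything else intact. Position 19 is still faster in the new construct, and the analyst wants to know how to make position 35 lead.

Concluding that the nearer position always wins would send you into linker redesign with little to gain. Distance has only a weak influence about 13 to 43 residues downstream. Serine is normally faster than threonine, but flanking residues can outweigh this, and your exchange left them behind. Position 19 probably has the better flanks.

1. Confirm the peak assignments with single alanine mutants.
2. Exchange the complete segments, including flanks, so that the fast sequence sits at 35. Alternatively, give both sites the same flanks, with serine at 35 and threonine at 19. Keep proline after each.
3. Do not delay the competing site by moving it upstream of the docking motif, where it may never finish reacting.
4. Fit each occupancy curve to p(t) = 1 − exp(−kt). Confirm that position 35 has the larger k and that both sites approach completion.

This advice derives chiefly from one scaffold, and laboratories disagree. Check it on your fragment by moving the docking motif alone, staying within that range. Rates should change little.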